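An electrophysiologist would naturally trust a clean recording to show whether two neurons are connected. Yet pipette recordings in rat hippocampal slices can miss many connections, possibly because ATP and GTP spilled on approach suppress transmission. Good signal quality, in any field, doesn't show that the specimen was left undisturbed.

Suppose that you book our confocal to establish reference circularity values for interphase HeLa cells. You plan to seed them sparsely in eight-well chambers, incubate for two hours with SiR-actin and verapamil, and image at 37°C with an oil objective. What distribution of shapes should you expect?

Every cell meets a reagent that acts on its structural framework before the first image, so the starting value may already have moved. Your staining mixture corresponds to the spilled solution, and the cell cortex to the synapse. Expect crisp images that may include many blebbed cells, whose longer perimeters should pull your reference circularity too low.

SiR-actin plus verapamil can make HeLa bleb within an hour, probably through filament stabilisation. Unlike the pipette case, where the suspect additives can be left out, the probe itself needs replacing, because even 100 nM alone can yield blebs and aggregates in six hours. We recommend the lower-affinity SiR-XActin for even labelling without these artefacts. Apply 0.5–1 µM about two hours before your session, leave out verapamil, and don't wash.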